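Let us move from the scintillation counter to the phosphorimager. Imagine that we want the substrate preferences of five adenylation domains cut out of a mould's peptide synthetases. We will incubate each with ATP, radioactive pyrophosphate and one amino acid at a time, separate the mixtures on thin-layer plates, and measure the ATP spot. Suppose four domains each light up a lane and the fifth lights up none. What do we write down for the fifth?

That spot appears when the enzyme makes an adenylate and then runs backwards, putting labelled pyrophosphate into ATP. Plates therefore share the counter's blind spot: a functional excised domain can show no exchange.

So we ask about the forward reaction alone, by hydroxylamine trapping. Take 150 µL of 50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine and 10 mM substrate, plus 150 µL of 100 mM Tris, 20 mM ATP and 20 µM enzyme, all at pH 8.0. Wait 16 h at 30 °C. Add 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl, spin for 5 min at 17,000g, and read 200 µL at 540 nm against blanks.

Then we weigh the holo protein with its carrier domain. One fungal glycine module adds several residues when substrate is plentiful, masking the single addition. We therefore compare 100 µM protein given two equivalents each of amino acid and ATP (10 min, 25 °C, with magnesium) against protein given 1 mM amino acid and 5 mM ATP.

For the fifth domain, we write "pending" and set up the overnight trapping panel.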